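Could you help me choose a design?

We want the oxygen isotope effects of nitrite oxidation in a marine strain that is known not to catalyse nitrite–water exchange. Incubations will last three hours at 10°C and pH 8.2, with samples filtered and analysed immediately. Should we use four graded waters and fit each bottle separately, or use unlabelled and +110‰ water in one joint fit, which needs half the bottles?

Storage is the usual concern with nitrite isotopes, but immediate analysis disposes of it.

Your second design does ask a single model to span very different labels, and whatever a model describes badly tends to leak into its estimates. In rapidly exchanging anammox cultures, fitted isotope effects can change with the water's δ¹⁸O, probably because labelling magnifies exchange that the equations miss. Graded waters are used there to expose the trend.

That requires appreciable exchange during the incubation. Your cells contribute none, and chemical exchange in cold, mildly alkaline water is negligible over three hours. There is essentially nothing for the exchange term to get wrong.

Take the two waters and fit them jointly. Run each in triplicate, measure the water's δ¹⁸O, follow nitrite and nitrate through the time course, and report the pooled estimates with their ordinary intervals.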